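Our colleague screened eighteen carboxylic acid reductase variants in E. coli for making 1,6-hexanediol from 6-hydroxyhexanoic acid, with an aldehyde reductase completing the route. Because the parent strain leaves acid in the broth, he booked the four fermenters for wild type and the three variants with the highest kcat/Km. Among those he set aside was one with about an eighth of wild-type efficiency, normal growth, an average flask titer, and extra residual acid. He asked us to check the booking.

Give one fermenter to the slowest variant that still grows normally and matches wild-type flask titer within replicate scatter. The one set aside may well be it.

The present booking assumes that residual acid means insufficient speed. At fermenter flux, however, a fast reductase can outrun aldehyde removal, harming the cells and losing aldehyde back to acid. Flasks may never reach that flux, so neither extra acid nor an unremarkable titer there should disqualify a candidate.

Order the acceptable variants by v = kcat × S/(Km + S) at several realistic substrate levels, cross-checking with kcat/Km. Alongside wild type and the slowest, run the top flask producer and whichever variant fills the biggest gap in activity.

Record diol, acid, cell density, and ideally aldehyde over time. If the slow strain grows and converts better, see whether weaker expression of wild type does the same. Support for this effect is thin, and slower is not always better, so replicate the winner and test it under feeding before making further mutations.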